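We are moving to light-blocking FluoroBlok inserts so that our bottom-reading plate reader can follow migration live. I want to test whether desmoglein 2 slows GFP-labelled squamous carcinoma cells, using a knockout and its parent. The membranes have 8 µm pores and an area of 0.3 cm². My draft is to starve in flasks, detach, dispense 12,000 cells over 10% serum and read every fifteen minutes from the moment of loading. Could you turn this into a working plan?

Your first reading comes just after the cells have been pulled apart, at a density where many will land without a neighbour. The parental cells will have no intact desmosomes and may pass through before making new ones. Their curve could then overlap the knockout's even if desmoglein 2 normally restrains them. Frequent readings cannot recover that difference, so build the junctions before starting the gradient.

1. Run a pilot on clear inserts, varying cell number and settling time. Pick conditions that leave parental cells alive with desmoglein 2 along their borders. This matters because the approach rests on NECTIN1 in melanoma, and its extension to desmosomes needs testing.
2. Wash the detached cells into medium free of serum, insulin and IGF1. Keep normal calcium, which cadherins require.
3. Triple your seeding. At 120,000 cells/cm², a 0.3 cm² membrane takes 36,000 cells.
4. Replace the flask starvation with 12 hours on the insert, using the same serum-free medium above and below at the manufacturer's volumes. This step and the higher density matter most.
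5. At the end of that period, fix spare inserts to confirm junctions and see how many cells have already crossed.
6. Carry the remaining inserts, undisturbed, into warm medium with 10% serum, keeping the upper medium serum-free. Read immediately and call this time zero.
7. Record for about 6 hours, or 10–24 hours if the cells are slow. Subtract each well's starting signal and correct for any difference in GFP brightness between lines. Then divide the knockout gain by the parental gain on the same plate.

To test the explanation, include both genotypes at 12,000 and 36,000 cells, either settled or freshly loaded, with equal total starvation. If contacts are responsible, thinly seeded or freshly loaded parental cells should shift towards the knockout curve. Treat overlapping curves as a real negative only when the parental junctions were visible at time zero.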